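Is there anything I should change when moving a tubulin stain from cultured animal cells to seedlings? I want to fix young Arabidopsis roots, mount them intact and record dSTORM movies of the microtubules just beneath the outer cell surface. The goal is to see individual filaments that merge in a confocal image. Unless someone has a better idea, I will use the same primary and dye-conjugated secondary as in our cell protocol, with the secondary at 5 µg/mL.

Cut the fluorescent secondary to about 0.04 µg/mL, and use the primary at 1.0 µg/mL. The secondary is the antibody that affects localization precision most. In fixed whole Arabidopsis roots, an excess of it raises the background, so each blink is located less precisely. At the 1-10 µg/mL customary for animal cells, you can end up with no clear microtubules at all, although that outright failure is known from bench experience and not from a matched comparison.

Illuminate just below the critical angle as well. This lowers background, but it will not rescue your cell protocol on its own. With dilute labeling, expect an estimated resolution of around 40 nm. Don't keep diluting indefinitely, because practical experience is that filaments become incomplete.

Labs differ in what they find here, so split your first batch of roots among 0.04, 0.1 and your usual 5 µg/mL, and image them identically. Expect the dilute samples to localize better, and adopt the concentration that gives the best precision while the filaments still run unbroken.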